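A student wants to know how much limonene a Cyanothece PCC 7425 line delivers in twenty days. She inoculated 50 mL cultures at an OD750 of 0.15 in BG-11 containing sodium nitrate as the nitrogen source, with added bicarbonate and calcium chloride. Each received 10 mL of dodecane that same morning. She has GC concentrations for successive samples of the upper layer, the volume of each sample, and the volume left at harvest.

Recovered limonene is the sum, over all intervals, of biomass × production rate per unit biomass × interval length × fraction captured. An overlay raises the last factor, but it can also lower the first.

It follows that adding solvent late pays only when the production preserved by better growth exceeds the vapor lost while waiting. A sparse culture probably makes little, so that loss should be small, whereas missing biomass reduces every later term. This is why a wait of about 72 hours makes sense for dilute urea cultures of this strain, which dodecane inhibits.

The student's cells grew on nitrate, where 20% dodecane barely affects their growth. The biomass factor is therefore essentially unchanged, and waiting offers no demonstrated gain. Adding the solvent on the first morning was appropriate.

Only the ordinary mass balance remains. With concentrations in mg/L and volumes in liters, she should calculate:

Titer = [final concentration × final overlay volume + Σ(earlier sample concentration × sample volume)] ÷ 0.050.

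She can report the mean and spread across her flasks.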